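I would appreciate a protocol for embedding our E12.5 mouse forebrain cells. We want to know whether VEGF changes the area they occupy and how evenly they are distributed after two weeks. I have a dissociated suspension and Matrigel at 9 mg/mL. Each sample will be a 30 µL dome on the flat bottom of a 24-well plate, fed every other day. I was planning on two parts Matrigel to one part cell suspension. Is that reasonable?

Make the gel firm, just as you propose. Two parts of your stock to one part suspension gives 6 mg/mL, comfortably above the usual 3-4 mg/mL minimum.

I would advise differently if you were packing these cells into a small hole in mouse cortex. In that setting, rich mixes can produce uneven grafts that fail to meet the host, and 20% Matrigel is a sensible start, perhaps because the surrounding tissue and crowded cells support it. Reports on that are mixed, so it would need your own pilot. Your domes stand on a flat surface, with no walls to lean on and no host border to meet. They also have to survive repeated feeding, which a weak gel may not do.

1. Warm the plate in the incubator beforehand. Keep the thawed Matrigel on ice and use cold tips.
2. Count viable cells and adjust the suspension so that every dome receives the same number.
3. For ten domes with some to spare, gently mix 240 µL Matrigel with 120 µL cold suspension, avoiding bubbles.
4. Place 30 µL in the center of each well, remixing occasionally so that the cells do not settle.
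5. Leave the plate at 37 °C for 20-30 minutes.
6. Run 500 µL warm medium, containing VEGF or vehicle, down the side of each well. Feed the same way thereafter.
7. Image on days 1 and 14 with fixed settings, and score occupied area and distribution without knowing the treatment.
8. Repeat with independent cell preparations, keeping the same Matrigel lot.

Take a few spare domes through two medium changes first. If they keep their outline and stay attached, proceed with the full experiment.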